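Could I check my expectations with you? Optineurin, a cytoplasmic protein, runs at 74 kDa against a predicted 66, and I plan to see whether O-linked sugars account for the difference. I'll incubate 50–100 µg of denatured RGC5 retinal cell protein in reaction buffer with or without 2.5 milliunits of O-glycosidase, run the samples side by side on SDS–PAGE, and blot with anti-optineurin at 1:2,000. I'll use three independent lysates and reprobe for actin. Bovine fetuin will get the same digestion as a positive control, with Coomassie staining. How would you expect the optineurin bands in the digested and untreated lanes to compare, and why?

O-glycosidase removes uncapped Gal–GalNAc cores, which are added to proteins inside the Golgi. Sialic acid blocks it, so could capping hide sugars here? That would require optineurin to pass through the secretory pathway, and it's cytoplasmic, with no signal peptide. It shouldn't have those chains to cap. Cytoplasmic proteins can carry O-GlcNAc, but this enzyme doesn't remove that. Fetuin is heavily sialylated, though, so that control needs neuraminidase to show the enzyme working.

I'd expect the same 74 kDa optineurin band in digested and untreated lanes, in all three lysates. The apparent extra 8 kDa most likely reflects slow migration of an acidic, coiled-coil protein.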